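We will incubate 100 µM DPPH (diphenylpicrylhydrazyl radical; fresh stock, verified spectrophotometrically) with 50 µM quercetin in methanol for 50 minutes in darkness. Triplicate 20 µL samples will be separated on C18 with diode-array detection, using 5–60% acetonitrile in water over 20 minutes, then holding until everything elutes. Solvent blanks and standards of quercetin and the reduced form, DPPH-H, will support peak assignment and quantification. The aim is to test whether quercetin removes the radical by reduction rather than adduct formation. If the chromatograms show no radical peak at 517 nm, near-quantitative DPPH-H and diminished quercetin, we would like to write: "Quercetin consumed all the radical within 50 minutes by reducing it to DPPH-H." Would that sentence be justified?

I have two radicals per quercetin. Oxidising its catechol to a quinone supplies two reducing equivalents, and further reactions in methanol can supply more, so complete consumption in 50 minutes is plausible. Fresh, verified stock and darkness deal with degraded starting material and photochemistry.

Diminished quercetin fits either mechanism, so the discrimination rests on DPPH-H. Near-quantitative recovery against a standard would leave little room for a stable adduct. That works provided the chromatogram represents what was in the vial at 50 minutes.

Do I know that it does? The standards establish how quercetin and DPPH-H behave, but nothing listed shows that the radical survives this separation. DPPH is hydrophobic and poorly soluble in water. It enters at 5% acetonitrile and will probably remain on the column for most of the gradient, perhaps well into the hold. Each injection contains at most 2 nmol, so traces of reductant in the eluent or on the packing could convert a substantial fraction to DPPH-H. The radical can survive reversed-phase chromatography, but I cannot assume it does under these conditions.

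Would the other observations expose that? Simple precipitation or retention would leave a shortfall in DPPH-H, which I would notice. Reduction during the run, however, would give no radical peak and near-quantitative DPPH-H, while even a partial reaction in the vial would diminish quercetin. The whole proposed pattern could therefore appear with radical still present at 50 minutes. Solvent blanks would not reveal this, and checking the stock says nothing about its fate after injection. Any wait in the autosampler also extends the reaction time.

So the sentence may well be true, but those chromatograms alone would not justify it. I would run 100 µM DPPH without quercetin through the same incubation and separation, looking for a strong radical peak with little DPPH-H. I would also take the reaction mixture's visible spectrum directly at 50 minutes, allowing for the products' residual absorbance at 517 nm. I would write the sentence only if the radical band has already gone in the cuvette and the radical alone survives the column.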